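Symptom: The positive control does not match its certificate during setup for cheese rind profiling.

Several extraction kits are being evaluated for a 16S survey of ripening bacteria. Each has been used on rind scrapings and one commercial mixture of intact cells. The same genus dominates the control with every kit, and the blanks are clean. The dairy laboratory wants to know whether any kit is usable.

Possible cause: The control product itself may give a distorted profile. Choosing the least discrepant kit could then reward an offsetting bias. Cell-wall toughness is an unreliable guide, since even Gram-positive Bacillus can be heavily overrepresented in ATCC's 20-strain cell mix.

Test: Obtain another manufacturer's whole-cell mock, preferably resembling rind communities. Process both mocks twice with each kit, together with blanks and split scrapings from three separate cheeses. Sequence matching DNA standards too. Multiply cell fractions by 16S copy numbers, normalise to one, and compare the observed genus shares with these values.

Action: When every kit severely skews the original mock alike but recovers the new one within roughly threefold, report the original and rank only on the new one. Do not alter lysis to chase the certificate. When the DNA standards also fail, check primers, PCR and classification. Confirm that variation between cheeses greatly exceeds variation between kits.

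Limits: The threefold guide is not established for rind, and kits can share a bias. Check the dominant genus by qPCR and try another lot.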